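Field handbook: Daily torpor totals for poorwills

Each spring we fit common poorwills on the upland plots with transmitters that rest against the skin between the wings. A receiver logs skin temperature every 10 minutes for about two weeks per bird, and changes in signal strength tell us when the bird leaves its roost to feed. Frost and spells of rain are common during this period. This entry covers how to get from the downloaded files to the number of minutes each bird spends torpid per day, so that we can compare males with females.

1. Combine all of a bird's valid, calibrated readings from its whole deployment. In bad weather, a single day may offer no warm period to use as a reference.

2. Find the 80th percentile of those readings and subtract 3°C. This is the bird's torpor cutoff, so a percentile of 38°C gives 35°C. Avoid using the mode, which may fall within torpor, or the reading before departure, when the skin may still register cold. Either can drag the cutoff down and hide torpor. The percentile draws on warm periods at any hour.

3. Draw the percentile and cutoff across every trace, and compare cutoffs between the sexes. Take the most care here, because the rule works only if more than about a fifth of the readings are warm. A cutoff in the twenties, or a long cold spell classed as normal, means it has failed.

4. Mark a bout wherever two or more successive readings are below the cutoff. This keeps a lone stray value from counting.

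5. Count each day from the last return to the roost until the next departure, or from midnight to midnight if the bird stays put overnight. Drop days lacking over 60 minutes of data, since gaps can conceal bouts.

6. Add up bout minutes for each day. Note the daily minimum too, as it lets you check any sex difference without a cutoff.

7. Retain birds that failed step 3, but label their totals as lower bounds. Rerun the comparison with a higher percentile, with different margins, and with those birds omitted, to see whether the conclusion depends on them. These precautions are untested, and no percentile helps if a bird never reads warm.

The numbers in step 2 are borrowed from bat work and lack physiological validation. Skin can be several degrees away from core temperature, so a firmer poorwill threshold needs simultaneous core or metabolic measurements.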